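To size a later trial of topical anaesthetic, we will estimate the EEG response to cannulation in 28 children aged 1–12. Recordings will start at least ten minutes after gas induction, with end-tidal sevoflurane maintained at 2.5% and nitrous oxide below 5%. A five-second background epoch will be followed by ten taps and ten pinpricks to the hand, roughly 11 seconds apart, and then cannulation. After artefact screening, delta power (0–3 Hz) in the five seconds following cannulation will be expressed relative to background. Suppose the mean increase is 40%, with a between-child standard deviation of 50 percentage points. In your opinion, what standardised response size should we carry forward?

Your arithmetic is 40 divided by 50, or 0.8, so the question is whether the background is a fair reference. Baseline comparisons come from short, repeated trials in a stable brain state. They assume that the background holds still and is measured reasonably precisely, and both assumptions deserve checking in anaesthetised children.

Drift is the first concern, because twenty stimuli put nearly four minutes between background and cannulation, and delta power varies with anaesthetic depth. However, the brain equilibrates with end-tidal sevoflurane with a time constant of roughly two to four minutes. After ten minutes or more, with concentration held and nitrous oxide largely gone, little equilibration should remain. Explaining your result would take a consistent rise of tens of percent across children, which is unlikely. Lasting effects of the brief taps and pinpricks are also unlikely to be that large. You can confirm this from the five seconds just before cannulation.

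Precision is less ideal, since five seconds holds only a few slow waves. Random fluctuation will contribute much of your standard deviation, but that properly belongs in the calculation if the trial uses the same measurement. A noisy denominator also raises the mean percentage change, by roughly 5–10 points if background estimates fluctuate by 25–30%. That could trim the estimate but would not explain the response, and it is comparable to your standard error of about 9 points.

I would carry forward 0.8 as the standardised response to cannulation, with a rough 95% interval of 0.4 to 1.2. It equals the treatment effect only if the anaesthetic abolishes the response and variability stays similar, which would require about 26 children per arm for 80% power at two-sided 5% significance. If you want to detect a halving, use 0.4 and about 100 per arm.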